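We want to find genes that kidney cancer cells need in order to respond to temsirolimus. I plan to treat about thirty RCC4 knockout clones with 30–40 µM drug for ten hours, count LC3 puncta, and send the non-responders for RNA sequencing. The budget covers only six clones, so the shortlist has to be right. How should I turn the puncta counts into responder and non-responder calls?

Define a response from the parental cells before you rank any clone. In RCC4, 40 µM temsirolimus reduces puncta at 9 hours while inhibiting mTOR, probably because autophagosomes are cleared faster. If you define response as gaining puncta, you could spend the whole budget on clones that respond normally.

1. Choose one dose and keep the time fixed. Treat parental cells with vehicle or a trusted batch, each with and without chloroquine, and see which way the drug alone moves LC3. Avoid extending co-treatment overnight, as 40 µM of each compound kills RCC4 by 18 hours.

2. Blot parallel wells for LC3-II, phospho-S6 and total S6. You need loss of phospho-S6 with total S6 unchanged. Read this without chloroquine, which can partly restore the phosphorylation. If the parental cells retain phospho-S6, sort out the drug and dosing before continuing.

3. Score the percentage of cells with more than 20 puncta, and calculate drug minus vehicle. Use at least three parental runs without chloroquine to set the normal range for that change.

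4. Test every clone with the same batch, against its own vehicle control. Call it a normal responder if its change is in range and it passes the S6 test. Inspect the vehicle values too, since a clone with hardly any puncta has little room to fall.

5. Repeat the outliers. Those that keep phospho-S6 despite verified dosing are candidates for failed mTOR inhibition. Those that lose it have responded at mTOR and differ in their LC3 behaviour.

6. For that second group, add chloroquine for just the last 2 hours and blot. Counting is unsuitable here, because chloroquine can make every cell punctate. More chloroquine-induced LC3-II accumulation with drug than with vehicle supports increased flux. Less points to reduced formation at that moment, though earlier rapid clearance could have depleted LC3.

Sequence the six clones that depart most reproducibly from the parental response, recording which group each belongs to.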